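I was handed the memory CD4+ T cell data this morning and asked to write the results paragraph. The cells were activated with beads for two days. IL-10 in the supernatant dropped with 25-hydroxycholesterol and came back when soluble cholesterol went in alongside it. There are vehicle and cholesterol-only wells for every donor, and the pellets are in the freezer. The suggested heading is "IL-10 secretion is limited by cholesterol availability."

That heading assumes synthesis stayed repressed in the rescued wells. I don't know that, because added cholesterol can switch SREBP-2 targets back on despite the oxysterol.

I'll extract RNA from all four conditions and measure LDLR, HMGCS1, FDFT1 and DHCR7, expressing 2^−(target Ct − reference Ct) relative to each donor's vehicle. Continued repression with both sterols would make a bypass likely. If expression has returned, extra cholesterol, renewed synthesis and a neutralised inhibitor all fit, and I can't dismiss intermediates. My heading would then be "Cholesterol counteracts 25-hydroxycholesterol."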